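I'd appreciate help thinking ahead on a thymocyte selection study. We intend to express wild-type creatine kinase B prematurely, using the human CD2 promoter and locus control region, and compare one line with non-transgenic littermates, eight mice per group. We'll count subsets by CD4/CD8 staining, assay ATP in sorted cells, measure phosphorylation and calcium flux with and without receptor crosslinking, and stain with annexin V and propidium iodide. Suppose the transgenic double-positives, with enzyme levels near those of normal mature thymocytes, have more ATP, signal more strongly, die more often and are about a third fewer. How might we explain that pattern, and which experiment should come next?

Let's start with the enzyme. Creatine kinase B uses phosphocreatine to regenerate ATP where demand is high, so supplying it early could strengthen receptor signalling. Some double-positives that would have been ignored or positively selected would then cross the deletion threshold. Because the level matches that of mature thymocytes, gross overexpression is an unlikely explanation.

Now we follow the ATP from thymus to tube. The enzyme could preserve it during sorting, or convert ADP to ATP in a mild lysate, exaggerating the difference in vivo. That could account for a modest increase, so we should quench the cells rapidly in acid. It would not explain stronger phosphorylation and calcium flux, which we measure independently.

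Next we follow the missing cells. They could have died, never been made, or moved into another gate through faster maturation or coreceptor downregulation. Increased annexin staining favours death, though macrophages clear dying cells quickly in vivo and our stain partly reports fragility during handling. Since only a minority of double-positives normally receive selecting signals, losing a third implies that more are being recruited into deletion, or that some die independently of the receptor. We can test that distinction directly.

Finally, one line could carry a damaging insertion. The locus control region makes expression reliable but does not prevent gene disruption. Still, an accident producing this whole coherent pattern is unlikely, and a second founder would provide sufficient confirmation.

Our best explanation is therefore that premature creatine kinase B amplifies TCR signalling and increases negative selection. Next, we should cross the line to a defined TCR transgenic, such as H-Y on a Rag-deficient background, and compare selecting with non-selecting MHC, counting subsets and staining immediately for cleaved caspase-3. We predict extra deletion when the receptor meets its ligand, and little difference without it. Equal losses on non-selecting MHC would instead point to ligand-independent signalling or metabolic toxicity.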